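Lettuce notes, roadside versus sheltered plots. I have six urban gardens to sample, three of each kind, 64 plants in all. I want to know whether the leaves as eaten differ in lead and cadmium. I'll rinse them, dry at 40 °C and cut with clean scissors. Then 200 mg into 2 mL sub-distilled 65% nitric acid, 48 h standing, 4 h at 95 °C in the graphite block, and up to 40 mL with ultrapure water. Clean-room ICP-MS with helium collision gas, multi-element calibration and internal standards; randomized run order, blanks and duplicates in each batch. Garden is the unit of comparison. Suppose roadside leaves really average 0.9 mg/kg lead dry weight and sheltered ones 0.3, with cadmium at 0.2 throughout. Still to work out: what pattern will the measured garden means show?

I'll first convert these levels into what the instrument sees. Taking 200 mg to 40 mL gives 4.5 and 1.5 µg/L lead and 1 µg/L cadmium, all comfortably above clean-room blanks.

Would the digestion recover it all? Hot nitric acid methods were developed for organic tissues, and they rely on the metals being acid-accessible and involatile. Lettuce fits well, being soft, low in fat and low in silica. Roadside grit surviving the rinse could hold some lead inside silicates, but erasing the contrast would require missing two thirds of the roadside lead while recovering all the sheltered lead. Most lead in tissue and traffic dust dissolves in this acid, so I'd expect a shortfall of roughly ten percent at most. Neither metal evaporates from nitric acid at 95 °C.

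I also wonder about the leftover matrix, since an open digest leaves some carbon alongside the salts. However, the 200-fold dilution and internal standards should keep that bias to a few percent, similar in both groups. Molybdenum oxide can mimic cadmium, but at ordinary leaf molybdenum levels, helium collision gas should make its contribution negligible beside 0.2 mg/kg.

I expect the measured means to follow the true pattern. The three roadside gardens should centre near 0.9 mg/kg lead and the three sheltered ones near 0.3, about a threefold difference, while cadmium stays near 0.2 mg/kg in both groups. Individual gardens will scatter around those values, but the method should neither hide the lead contrast nor create one for cadmium.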